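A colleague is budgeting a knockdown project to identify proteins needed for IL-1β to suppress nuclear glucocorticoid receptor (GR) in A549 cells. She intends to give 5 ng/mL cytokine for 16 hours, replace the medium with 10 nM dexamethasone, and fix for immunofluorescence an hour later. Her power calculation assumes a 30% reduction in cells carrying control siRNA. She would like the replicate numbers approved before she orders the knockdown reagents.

A 30% reduction in nuclear GR comes from cells that meet IL-1β twice: overnight, and again throughout the hour with dexamethasone. Her plan supplies only the first exposure. After a change to steroid alone, A549 cells show no clear reduction. A small deficit may remain, but she cannot budget as though it were 30%.

This matters more than the number of replicates. Without suppression in the control cells, she cannot tell which knockdowns relieve it, and she might wrongly decide that her cytokine is inactive. Moving the IL-1β entirely into the steroid hour would not help, because prior exposure is needed too.

I recommend the following revisions.

First, retain the 16-hour pretreatment at 5 ng/mL, but challenge for one hour with 10 nM dexamethasone plus 5 ng/mL IL-1β. The budget should cover this second addition.

Second, give each siRNA, including the control, its own steroid-only, vehicle and cytokine-only wells. Change the medium in all of them in the same way.

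Third, calculate 100 × nuclear intensity with cytokine and steroid / nuclear intensity with steroid alone, separately for each siRNA. The planning value for the control is about 70, and relief of suppression would move a knockdown toward 100.

Fourth, collect cytoplasmic and total GR from the same images. IL-1β lowers receptor abundance, so a recovered nuclear signal could mean more receptor as well as better transport.

Finally, calculate replicate numbers from the assay's variation between independent experiments and the smallest recovery worth finding. A knockdown that removes half the suppression would shift the score by only about 15 points. Any other effect size she borrows must come from a protocol whose media match hers in both phases.

The order should go ahead once IL-1β is written into the challenge medium and the replicate numbers are recalculated for that design.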